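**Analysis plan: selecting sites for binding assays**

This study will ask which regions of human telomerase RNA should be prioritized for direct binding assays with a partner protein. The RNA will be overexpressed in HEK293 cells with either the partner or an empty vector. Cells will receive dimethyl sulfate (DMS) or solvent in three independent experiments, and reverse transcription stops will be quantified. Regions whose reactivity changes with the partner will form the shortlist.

Reproducible uridine stops will be retained as possible pseudouridines and tested before they influence the shortlist. Such stops can coincide with pseudouridine in this system, and a co-expressed partner can weaken or erase them. Restricting the comparison to A and C would miss these changes, whereas reading them as new base pairs could misdirect the assays. Because results differ between laboratories, the association will be checked in our own material.

U and G stops will qualify if they exceed the solvent control in all three experiments for either condition. Changes of at least 1.5-fold after normalization will be flagged, without being taken as proof of contact.

DMS-free RNA from both conditions will undergo carbodiimide (CMCT) treatment, alkaline stripping and primer extension, alongside no-CMCT samples and a CMCT-treated unmodified transcript. Stops specific to treated cellular RNA will be reported as probable pseudouridines. Local environment will be considered for sites without a stop, and sites that stop in either control will remain unassigned.

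Folding restraints will use only A and C. Regions with changing uridines will enter the shortlist with their modification status attached.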